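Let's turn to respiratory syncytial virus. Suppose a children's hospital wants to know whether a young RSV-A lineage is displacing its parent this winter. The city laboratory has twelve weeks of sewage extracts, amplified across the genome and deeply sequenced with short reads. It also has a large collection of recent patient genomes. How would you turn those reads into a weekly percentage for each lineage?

You might give each lineage one mutation barcode and solve for the mixture. But a barcode describes the lineage's root, and this winter's viruses have moved on. If a branch of the parent shares a mutation with the child, the fit can hand its abundance to the child. Sequence deeper or bootstrap, and you get the same wrong answer, because the references haven't changed.

So fit genomes first and attach lineage names afterward, as WEPP does. Take a full mutation-annotated tree, ancestors included. Place the reads by parsimony, and choose well-supported genomes and their neighbors. Find the proportions that minimize the depth-weighted absolute error in allele frequencies. Merge anything under 0.5% into its nearest candidate, rarest first, add nearby genomes, and refit until stable, for ten rounds at most. Only now do you total the parent and child, pooling them if the reads cannot tell their genomes apart.

Don't assume a large gain for RSV, since the evidence is thin and much depends on the tree. Simulate known mixtures of those patient genomes and see whether you recover them.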